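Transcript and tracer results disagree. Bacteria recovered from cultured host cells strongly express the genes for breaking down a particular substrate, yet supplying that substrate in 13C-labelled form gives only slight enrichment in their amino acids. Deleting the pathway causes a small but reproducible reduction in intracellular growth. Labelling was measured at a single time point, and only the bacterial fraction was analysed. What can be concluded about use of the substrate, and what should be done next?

The substrate is probably used, but its contribution is still unknown. Expression shows that the pathway is induced, and the deletion suggests a modest benefit, pending complementation. Weak labelling shows only that little of the supplied carbon reached amino acids by that time.

My best bet is that it is one of several nutrients, with amino acids largely imported from the host. The tracer may also be poorly taken up, diluted or consumed by the host, feed mainly lipids, cell wall or respiration, or be used at another stage of infection.

Next, run a time course, for example at 2, 6 and 18 hours, with wild type, mutant, complemented strain and uninfected cells. Analyse the medium and host fraction too, above all the enrichment of the substrate inside host cells. Include pathway intermediates, fatty acids and a bacterial product such as diaminopimelate, if present.

A poorly labelled host pool means delivery is limiting, so prelabel the cells or raise the tracer fraction. Glucose can suppress labelling from glycerol in infected J774A.1 macrophages, possibly by blocking host uptake. Your system may differ, so compare labelling with and without glucose, limiting withdrawal to about six hours and checking host viability. Strong labelling of other bacterial products that disappears in the mutant means amino acids were the wrong readout. Equal labelling in both strains suggests host conversion or carryover. If the host pool is well labelled but pathway-dependent labelling stays low throughout, you can reasonably call it a minor source of biomass carbon, though it may still supply energy.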